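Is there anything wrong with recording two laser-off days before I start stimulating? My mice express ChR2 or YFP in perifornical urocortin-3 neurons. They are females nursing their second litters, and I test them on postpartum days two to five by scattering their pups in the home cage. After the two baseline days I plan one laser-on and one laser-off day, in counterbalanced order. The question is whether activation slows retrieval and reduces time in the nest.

A pup test is also a lesson in parenting, and that matters when the animal has never met pups. In naive virgin females, one unstimulated encounter may establish care that activating these neurons no longer overrides. Such animals are best stimulated from their first encounter, in an ON, OFF, ON order.

Your females are nursing their second litters. Their parenting is already established, and two short baseline tests add almost nothing to the hours they spend with pups daily. There is no first encounter to protect, so your plan is fine.

Habituate them to the tether, record both baselines, and run the counterbalanced days with identical light delivery in the YFP group. Balancing the order is useful because pups and maternal behaviour change across postpartum days. Keep pup number and placement constant, and stop if a pup is bitten.

Test the group-by-laser interaction, accounting for day and repeated measurements of each mother. Keep trials without retrieval as censored latencies, and check locomotion and fibre placement. Your conclusion will describe how activation affects established maternal care.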